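Cells that escape a tool make their population look less important than it is. I've been reading two examples.

Early after a mouse heart attack, a fluorescent reporter of fibroblast activation misses most activated cells, probably by lagging behind the protein. They land in the negative fraction and dilute the comparison.

In cultures given several plasmids together, many cells express only some, and nobody knows why. A single marker then overcounts the fully equipped cells. In both examples, it takes cell-by-cell scoring to expose the gap.

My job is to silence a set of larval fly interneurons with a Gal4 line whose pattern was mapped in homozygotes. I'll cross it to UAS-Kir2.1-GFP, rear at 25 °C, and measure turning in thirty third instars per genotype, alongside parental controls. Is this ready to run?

I'm borrowing coverage from another genotype, and anything missed will go on working. Unsilenced interneurons would be my dark fibroblasts or incomplete transfectants, so normal turning could make me wrongly dismiss the set.

There is a precedent in motor neurons. Third instars with one RRa-Gal4 driver-GFP copy can show only aCC (muscle 1), while two copies add RP2 (muscles 2, 9 and 10). Reports are mixed, and my line may differ, so I'll first count labelled cells of each type with one and two copies. If some drop out, I'll do what an RP2 experiment calls for: bring the driver in from both parents, match its dosage in controls, and confirm labelling at third instar.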